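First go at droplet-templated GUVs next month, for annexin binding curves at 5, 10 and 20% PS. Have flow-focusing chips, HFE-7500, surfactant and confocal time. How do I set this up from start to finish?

I'd form the GUVs by magnesium-mediated fusion, release them, verify their PS content, and measure binding in a defined calcium buffer. Get 10% PS working first, and add a 0% control, because residual Krytox is anionic and could contribute to binding.

- Prepare DOPC with each DOPS fraction and 0.2 mol% far-red lipid. Hydrate in 20 mM HEPES, pH 7.4, with about 250 mM sucrose, and extrude at 50 to 100 nm. Dilute to 1.5 mM lipid, adding 10 mM MgCl2 just before use.

- Use about 1.5 wt% PEG fluorosurfactant in HFE-7500. You'll also need Krytox 157 FSH, the acid form. Screen roughly 2 to 10 mM in vortexed emulsions and choose the lowest level that gives smooth fluorescent rings and good release.

- Make the channels hydrophobic and filter the oil. Start near 1 µL/min aqueous and 4 µL/min oil, adjusting for 20 to 30 µm droplets. Store overnight at 4 °C.

- Overlay 100 µL of emulsion with 100 µL of osmotically matched HEPES saline, then add 100 µL of perfluorooctanol without mixing. Collect the cleared top layer with a cut tip.

- Fusion and release can selectively deplete DOPC, which could put your PS well above nominal. This is uncertain for PS-containing GUVs in HFE-7500, so compare each pilot with its starting mix by LC-MS with internal standards. If they differ, divide each target fraction by that lipid's retention (final over initial), rescale to 100%, remake and remeasure.

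- Let the GUVs settle in BSA-coated wells and wash gently to remove magnesium. Finish in matched HEPES saline with 2.5 mM CaCl2, avoiding phosphate, which precipitates calcium.

- Add labelled annexin at eight to ten concentrations, about 0.1 to 300 nM for annexin V, in separate wells. Allow 30 minutes and confirm that the low doses have plateaued. Include an EDTA control.

Image at least 30 clean GUVs per condition at the equator, with settings fixed on your brightest sample. Fit background-subtracted rim intensity against concentration for three independent batches, labelling curves by measured PS. Keep vesicles sparse so they don't deplete free annexin, and hold calcium constant because it strongly shifts apparent affinity.

If the 0% control binds appreciably, release stays poor or you can't verify PS content, switch to electroformation or PVA-assisted swelling. Both handle 20% PS without oil, at the cost of uniform size.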